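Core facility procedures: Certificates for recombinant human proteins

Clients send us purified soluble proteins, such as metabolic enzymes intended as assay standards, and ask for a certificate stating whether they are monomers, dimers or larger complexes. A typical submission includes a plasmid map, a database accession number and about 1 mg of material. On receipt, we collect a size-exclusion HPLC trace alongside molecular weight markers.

The usual approach is to divide the column mass by the chain mass and certify any integer that matches the database, but both can agree and be wrong. Retention reflects hydrodynamic size, calibration can be off by about a quarter, and a hexamer can imitate a tetramer.

1. Compare the client's exact sequence with the deposited structure's, since a variant differing by one cysteine may assemble differently.
2. Run SDS-PAGE with and without reductant to expose disulfide-linked chains. Such effects seem uncommon, so test each protein. If you find links, compare native masses with and without DTT.
3. Determine masses by native mass spectrometry and mass photometry, since neither relies on shape. Use volatile buffer for the former, and expect the latter to miss species under 30–40 kDa.
4. Measure a dilution series promptly and again later, since assemblies may come apart at assay concentrations. Compare methods only at similar concentrations.
5. Certify species together with variant, buffer, concentration and redox state, since each can change the answer. With HPLC alone, give an apparent mass and a provisional stoichiometry.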